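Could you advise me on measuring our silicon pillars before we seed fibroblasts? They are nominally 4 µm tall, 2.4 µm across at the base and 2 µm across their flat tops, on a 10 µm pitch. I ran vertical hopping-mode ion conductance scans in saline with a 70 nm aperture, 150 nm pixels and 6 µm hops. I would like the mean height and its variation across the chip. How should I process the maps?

You can use ordinary step-height analysis on the scans you have. Vertical hopping can miss a structure when it has nearly vertical walls and an apex no wider than the aperture and well below the pixel spacing. The current then stays above the setpoint until the pipette nears the substrate. Your walls are steep, but your 2 µm tops span about thirteen pixels and nearly thirty aperture widths. They face the pipette and will stop it normally, so tilting is unnecessary.

Fit a plane to the exposed floor, masking the pillars and their edges, and subtract it from each map. For each pillar, take the median of the central micrometre of its top and subtract the median of the nearby floor. Omit pillars cut by the image boundary. Report the mean, standard deviation and count for each field, then compare fields across the chip.

Keep edge pixels out of the calculation, because the pipette's finite width distorts the outlines. Your hops clear the nominal height by 2 µm, and a known step standard will confirm the vertical calibration.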